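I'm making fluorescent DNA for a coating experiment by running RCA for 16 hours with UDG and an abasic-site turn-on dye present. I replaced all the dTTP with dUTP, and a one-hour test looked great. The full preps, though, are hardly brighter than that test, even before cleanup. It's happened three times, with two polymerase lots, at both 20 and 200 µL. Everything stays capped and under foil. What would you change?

I'd cut dUTP to about 1% of the dTTP plus dUTP pool. High fractions win a one-hour test, but low ones can overtake them in a long run. The reason isn't settled, but full substitution crowds the labels and may consume the dye early, so further synthesis adds no brightness. It can also leave fragile, unlabeled sites that could fragment your coating DNA.

As a quick check, add dye to an aliquot of finished prep before cleanup, alongside a no-template blank. A rise above the blank confirms a shortage. Otherwise, suspect quenching between crowded labels or stalled synthesis, both of which less dUTP may help.

Your template's optimum may differ, so compare 0, 0.5, 1, 2, 10 and 100% dUTP, keeping the pool constant. Run these at your current and triple dye concentrations for the full 16 hours, judging brightness after cleanup and size on a gel. If yield is poor, amplify first, then add UDG and dye. Avoid heat inactivation after excision, which breaks abasic DNA.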